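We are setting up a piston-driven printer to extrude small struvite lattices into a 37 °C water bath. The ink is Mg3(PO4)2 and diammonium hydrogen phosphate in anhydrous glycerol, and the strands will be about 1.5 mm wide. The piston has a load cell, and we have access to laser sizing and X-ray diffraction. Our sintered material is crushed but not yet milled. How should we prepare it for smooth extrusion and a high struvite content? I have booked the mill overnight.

You will need only about an hour for most of the powder. The ink sets as bath water replaces glycerol, and fine particles appear to obstruct that exchange through narrow pores and a rapidly hardened skin. Fine milling can therefore swap nearly all your struvite, which binds six waters, for dittmarite, which binds one, without consuming more powder. Do not count on thin strands to prevent this.

1. Sieve the crushed material below 355 µm and dry-mill for roughly an hour. Confirm a median near 13 µm by laser diffraction in isopropanol.
2. Wet-mill a separate portion in ethanol to 3–4 µm and dry it.
3. Prepare one ink with coarse powder alone and another with a quarter of the Mg3(PO4)2 replaced by fines. In both, make the ammonium salt 20% of the powder mass and use 2.95 g of powder per mL of glycerol.
4. Read the plateau force through your actual nozzle at a fixed speed. Expect the blend to flow more easily, probably because it packs better. Entirely fine powder can need the most force.
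5. Immerse lattices for three and seven days, then determine struvite, dittmarite, newberyite and Mg3(PO4)2 by Rietveld refinement. Extra time may add struvite without removing all the dittmarite.
6. Divide each weight fraction by its molar mass. Calculate conversion as P/(P + 3R), with P the summed moles of the three products and R the moles of remaining Mg3(PO4)2. This stops bound water from being counted as extra reaction.
7. Select the lowest fines content that prints and holds together in the bath, because fines buy cohesion at the expense of struvite.
8. Recheck force and phases in stored cartridges, which can stiffen within weeks. Dry ingredients and moisture-tight packaging may help.

The water-access explanation is inferred, and support comes from a single recipe, so verify the outcome in your own strands. Sizes above 13 µm are untested, and the advice does not cover inks mixed with water.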